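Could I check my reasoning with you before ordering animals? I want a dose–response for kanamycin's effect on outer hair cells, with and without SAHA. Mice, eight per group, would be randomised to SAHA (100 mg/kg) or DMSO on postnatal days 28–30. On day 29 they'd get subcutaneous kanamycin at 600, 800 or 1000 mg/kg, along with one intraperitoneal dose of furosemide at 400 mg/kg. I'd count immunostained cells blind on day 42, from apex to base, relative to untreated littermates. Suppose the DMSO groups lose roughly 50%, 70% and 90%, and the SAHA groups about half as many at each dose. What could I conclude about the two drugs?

The first thing I wonder about is the furosemide, since it is ototoxic too and your untreated littermates won't receive it. To distort the result, it would have to kill a substantial number of outer hair cells by itself. But it acts mainly on the stria vascularis, causing swelling and a fall in endocochlear potential that largely recover within hours to a day or so. A single dose alone should leave the hair cells essentially intact, and you are counting cells 13 days later. Its contribution is to let much more kanamycin reach them.

Every treated group also gets the same furosemide dose, so it cannot explain a climb from 50% to 90% loss, or the gap between SAHA and DMSO. With randomisation and blind counts along the whole cochlea, I'm comfortable with those comparisons.

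Halving the losses would put the SAHA groups at about 25%, 35% and 45%. Even at 1000 mg/kg, they would lose no more cells than the DMSO mice do at 600 mg/kg.

So your reasoning holds. Provided the scatter between mice is modest, you could conclude that kanamycin, given with furosemide, kills outer hair cells dose-dependently over 600–1000 mg/kg, and that SAHA given on days 28–30 gives substantial partial protection, roughly halving the loss at each dose as assessed on day 42.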